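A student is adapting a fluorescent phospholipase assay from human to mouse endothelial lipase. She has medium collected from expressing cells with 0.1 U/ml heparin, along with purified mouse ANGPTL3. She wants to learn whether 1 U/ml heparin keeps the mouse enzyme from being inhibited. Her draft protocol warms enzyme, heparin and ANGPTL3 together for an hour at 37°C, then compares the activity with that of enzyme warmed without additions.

**Question 1. Which control matters most, and why is the draft inadequate?**

She needs enzyme incubated for the same time with the same heparin but no ANGPTL3. Soluble human enzyme can decay about 1.7 times faster at this dose, despite being shielded from ANGPTL3. After an hour, that leaves about a third as much activity as in an untreated tube. If mouse enzyme behaves similarly, complete protection would resemble strong inhibition, even after normalization to time zero. The human evidence is slim and the mechanism unknown, so she must measure the mouse response herself.

**Question 2. What should she do at the bench?**

First, she calculates carryover as 0.1 U/ml multiplied by the fraction of the mixture that is harvest medium. She keeps this low and equal across tubes, and checks its effect on stability against a heparin-free harvest.

Next, she assembles four cold mixtures: enzyme alone, with added heparin, with ANGPTL3, and with both. Heparin goes in before ANGPTL3 because it cannot reverse inhibition.

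She then moves them to 37°C, since cooler incubation may weaken inhibition, and samples at 0, 5, 10, 20, 30 and 60 minutes. She reads each aliquot promptly at room temperature and takes the blank-subtracted linear slope.

Finally, she adds heparin to an incubated control immediately before reading. A sudden decrease would suggest interference with the assay.

**Question 3. How does she reach a conclusion?**

She fits ln(activity) against time for each mixture, omitting values near background. The slope is −k, and the half-life is ln(2)/k. If the plot bends, she interpolates the time to half activity. Comparing the two ANGPTL3-free mixtures within one preparation reveals any destabilization.

She separately calculates inhibition as 1 − (activity with ANGPTL3 / activity without), holding time and heparin equal. Inhibition that disappears with heparin demonstrates protection, however quickly that pair decays.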